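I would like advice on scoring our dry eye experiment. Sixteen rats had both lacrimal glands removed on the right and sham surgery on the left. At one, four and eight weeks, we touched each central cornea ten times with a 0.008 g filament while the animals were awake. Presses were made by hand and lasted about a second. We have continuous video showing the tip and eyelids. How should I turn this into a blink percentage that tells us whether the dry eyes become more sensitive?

Score blinks during pressure separately from blinks just after release. At one week, operated eyes can blink less than sham eyes under the filament but often blink as it comes away. Counting every blink could therefore turn a reduced response into apparent hypersensitivity. A fixed window from contact will not reliably separate them, because hand presses vary in length.

1. Code the videos to blind the scorer. For each press, mark the contact frame and the frame when the tip leaves the cornea.
2. Record a pressure blink when closure starts between those frames, even if it knocks the filament off.
3. Record a release blink when a new closure starts immediately after removal. Half a second is an untested starting window. Settle it on blinded pilot clips, keeping it short enough to catch few spontaneous blinks.
4. Label each application as pressure only, release only, both or neither.
5. With N valid applications per eye, calculate sensitivity as 100 × (pressure only + both) / N. Calculate the release-only score as 100 × release only / N, and add the two for the combined score.
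6. Report all three at every time point, comparing sides within rats.

For illustration, ten presses with one pressure-only response, two with both blinks and five with release only would give 30% sensitivity but 80% combined.

Check that sham eyes respond to about half the presses. Also score equally long unstimulated windows, since dry eyes blink more anyway. If sensitivity falls while the combined score rises, report reduced pressure responses with increased release blinking, and compare with epithelial nerve density if you can. Spontaneous blinking and capsaicin responses cannot confirm the mechanical score, because both can rise as it falls.

Evidence for this reversal is limited, so let your separate scores show whether it occurs. Its link to nerve loss is correlational, and release blinks have no established cause, so call them neither pain nor artifact.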